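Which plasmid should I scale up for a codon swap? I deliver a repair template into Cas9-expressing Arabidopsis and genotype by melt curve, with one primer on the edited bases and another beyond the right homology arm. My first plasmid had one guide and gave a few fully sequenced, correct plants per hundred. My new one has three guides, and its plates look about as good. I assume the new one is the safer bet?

What stands out is that your first plasmid already gave a few percent correct plants. That is where adding guides can hurt. They may not increase cutting, and precise replacements can fall severalfold. Your melt assay sees only the right junction, so it also accepts alleles that went wrong on the left. Similar plates therefore tell you little about usable yield.

Go back to the positive DNA samples from both plasmids and amplify with primers beyond both arms. A codon swap has the same length as wild type, so sequence the products. Count plants carrying the whole correct allele, divide by the total originally screened, and compare the counts by Fisher's exact test. With only a handful of events, a nonsignificant result does not establish equality.

Meanwhile, scale up the first plasmid. Repeating its guide is no safer than adding different ones. I would save either tactic for a stubborn locus giving well under one percent.

This is a working rule from very few loci, and other groups' experience is mixed, so transform both plasmids together if you want to settle it for your gene.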